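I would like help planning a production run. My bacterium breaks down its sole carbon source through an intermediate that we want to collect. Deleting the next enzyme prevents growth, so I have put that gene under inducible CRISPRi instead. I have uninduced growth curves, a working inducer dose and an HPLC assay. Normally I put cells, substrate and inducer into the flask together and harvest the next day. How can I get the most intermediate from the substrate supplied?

Let the culture start growing on the substrate before you induce. Repression from inoculation can leave you with more biomass and less product, possibly because the least repressed cells grow first and fill the flask.

1. Wash an uninduced exponential preculture and dilute it into production medium at an OD600 of 0.1.
2. Follow the density, and add your usual dose as soon as ln(OD) rises in a straight line. Go by the curve, since lag varies.
3. Make sure the blank-corrected OD at that moment is below one eighth of the expected plateau, measured on the same instrument. This leaves over three doublings to thin out existing enzyme.
4. Sample for at least 24 hours, expecting little response during the first doubling or so after induction.
5. Calculate yield as moles of intermediate formed per mole of substrate consumed, and track biomass against an induced non-targeting control.

Support for this timing comes from a single target, and its cause is unsettled. Keep parallel flasks on your present schedule and adopt whichever gives the better yield.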